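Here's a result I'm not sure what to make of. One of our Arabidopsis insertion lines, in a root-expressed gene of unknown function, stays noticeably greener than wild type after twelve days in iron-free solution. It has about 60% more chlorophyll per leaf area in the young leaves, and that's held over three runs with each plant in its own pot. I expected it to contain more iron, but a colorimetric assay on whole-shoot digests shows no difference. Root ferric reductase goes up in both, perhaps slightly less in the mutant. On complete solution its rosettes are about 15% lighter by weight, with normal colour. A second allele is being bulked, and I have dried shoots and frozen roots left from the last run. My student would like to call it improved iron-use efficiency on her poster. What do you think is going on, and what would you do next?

My best guess is that the mutant takes up less manganese and zinc, or possibly less phosphate. All three can worsen chlorosis at a given iron content, and that would suit a root gene. Iron starvation induces IRT1, which also imports both metals, and NRAMP1, which imports manganese, so a weaker root response could leave plants greener. Slower growth could also contribute by lowering iron demand, or whole-shoot digests could be hiding extra iron in the young leaves.

I'd proceed in this order:

1. Send the dried shoots for multi-element ICP, including iron, manganese, zinc, copper and phosphorus. This tests the main idea and checks your colorimetric result.
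2. If an element is lower, vary its supply in iron-free solution, starting at one fifth and three times normal. Less should make wild type greener, and more should yellow the mutant. Vary manganese and zinc together as well as singly, since lowering either alone may do nothing.
3. In that run, analyse young and old leaves separately and weigh plants at transfer and harvest. Include size-matched wild type to test the growth explanation.
4. Measure IRT1, NRAMP1, FRO2 and FIT transcripts in the frozen roots. Weaker induction would fit reduced metal uptake, though it could also reflect better iron status.
5. Confirm the phenotype with the second allele, or by complementation, before crediting the gene.

Improved iron-use efficiency is premature without showing more growth or photosynthesis per unit of iron. For the poster, I'd suggest "An insertion line retains more chlorophyll under iron deficiency without a detectable increase in shoot iron."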